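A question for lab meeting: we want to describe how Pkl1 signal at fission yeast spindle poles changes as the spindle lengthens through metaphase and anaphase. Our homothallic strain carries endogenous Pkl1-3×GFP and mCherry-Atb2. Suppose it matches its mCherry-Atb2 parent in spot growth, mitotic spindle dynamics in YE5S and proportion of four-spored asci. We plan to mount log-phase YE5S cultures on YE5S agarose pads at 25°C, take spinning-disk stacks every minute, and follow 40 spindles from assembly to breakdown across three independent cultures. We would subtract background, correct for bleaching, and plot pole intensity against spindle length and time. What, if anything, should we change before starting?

You are describing where a protein sits over time, so the first question is whether the tagged version behaves normally. Endogenous expression avoids overproduction, and your comparisons with the parent argue against toxicity. They do not prove full function, because cells lacking Pkl1 also grow well and can elongate spindles fairly normally. However, losing Pkl1 function tends to let microtubules protrude beyond the poles, which your mCherry-Atb2 movies should reveal. I see no reason to rebuild the strain first.

Homothallism could matter if cells starved and began mating, but log-phase cultures on rich pads should stay vegetative. YE5S adds fluorescence background against what may be a faint signal, though spinning-disk sectioning, the triple GFP and background subtraction all work in your favor. Changing medium would also take you away from the conditions in which you compared spindle dynamics.

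One-minute intervals should be adequate, since mitosis at 25°C unfolds over tens of minutes. Bleaching could imitate a decline during anaphase, but you already plan to correct for it, and a few dozen stacks is a moderate exposure. The two poles will be unresolved just after assembly, so their separation could look like a halving of intensity, but that precedes the stages you want to describe.

Length alone would compress metaphase into a narrow band, and plotting against time as well takes care of that. Forty spindles across three cultures should show both the typical trajectory and whether it repeats.

I would start as planned, with two checks on the first session's movies. Confirm that both poles stay within the stack through late anaphase, since a pole drifting out would resemble Pkl1 leaving. Also look for polar microtubule protrusions, using your existing parent movies as the reference. I expect both checks to be uneventful, and I am fairly confident the design will give a sound description, with the least certainty wherever pole signal approaches background.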